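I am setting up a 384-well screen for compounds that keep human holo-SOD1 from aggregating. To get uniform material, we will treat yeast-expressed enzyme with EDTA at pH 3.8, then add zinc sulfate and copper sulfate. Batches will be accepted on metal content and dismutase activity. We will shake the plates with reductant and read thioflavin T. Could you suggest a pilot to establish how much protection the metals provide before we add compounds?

Each fluorescence curve comes from the protein's whole history, including how its metals were put in. Your route leaves SOD1 with only a small part of its free cysteine labeling. Such material can reportedly pass both your acceptance tests and still stay soluble where yeast-metalated enzyme aggregates. A flat baseline would therefore not establish metal protection.

Pilot untreated, apo and reconstituted protein together, recording occupancy for each. Label each at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 50 mM MOPS, 0.1 M NaCl and 1% SDS, pH 7, for 3 hours at 37 °C. Compare shifts by SDS-PAGE.

If untreated protein aggregates and reconstituted protein does not, dialyze the latter exhaustively into 0.1 M sodium acetate, 10 mM EDTA, pH 3.8. Check metal removal and labeling, then rerun the same plate conditions with your first apo stock as the positive control.

Recovered aggregation shows metal protection, confined to modified enzyme unless labeling also rebounds. If only the control aggregates, drop reconstitution and screen against untreated enzyme of stated occupancy.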